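An endotoxin reporter assay is meant to warn that a protein preparation will provoke immune cells. It responds, however, only to material acting through the receptor TLR4. Protein from endotoxin-free E. coli can pass and still activate those cells, probably through contaminating lipoproteins.

Gene deletion in mycobacteria is meant to reveal whether cells can live without a gene. But the mutant must also arise, compete and survive selection, which may explain why a dispensable gene can resist deletion. In both methods, a positive result has more prerequisites than the property under test.

**Worked case**

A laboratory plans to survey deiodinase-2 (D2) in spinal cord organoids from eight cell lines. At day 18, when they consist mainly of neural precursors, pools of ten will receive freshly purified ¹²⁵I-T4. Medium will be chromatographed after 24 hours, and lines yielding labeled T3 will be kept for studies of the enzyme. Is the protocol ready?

The added prerequisite, corresponding to TLR4 recognition or mutant recovery, is that T3 leave the tissue undegraded. In cerebral organoids of similar age, medium can be negative despite active D2. Retention by precursors is one possible reason, and destruction by deiodinase-3 (D3) another. Spinal organoids are under suspicion by analogy only, but useful lines could be discarded.

The survey should therefore use sonicates, with unlabeled T3 competing for D3. A starting reaction contains 50–100 µg protein, 20 mM dithiothreitol, about 100,000 cpm tracer, 1–2 nM T4 and 10 nM T3 in 200 µL. After 1–3 hours at 37°C alongside blanks, extract with two volumes of cold methanol. Compare medium and sonicate from the same batches to learn whether release tracks activity, and reject no line on medium alone.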